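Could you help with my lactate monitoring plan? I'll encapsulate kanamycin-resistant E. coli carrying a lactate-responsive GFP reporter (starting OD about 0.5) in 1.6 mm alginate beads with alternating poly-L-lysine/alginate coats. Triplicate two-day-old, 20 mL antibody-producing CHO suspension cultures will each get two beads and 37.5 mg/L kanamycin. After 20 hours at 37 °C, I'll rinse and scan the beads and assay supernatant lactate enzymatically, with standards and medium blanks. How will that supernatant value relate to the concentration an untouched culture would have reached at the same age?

The comparison depends on how much metabolism the beads add to the culture. A 1.6 mm bead holds about 2.1 µL, so two make up roughly 0.02% of the 20 mL. At OD 0.5 they initially contain roughly two million bacteria, or less than a microgram of dry mass, against several milligrams for a typical CHO culture of this age.

The bacteria will grow, and could compete for glucose, release acetate, or make or consume lactate. Even at a dense ten billion cells per mL of bead, however, they would total only about 0.01 mg. At a brisk 10 mmol of substrate per gram per hour for the whole 20 hours, they would shift concentrations in the flask by roughly 0.1 mM. CHO lactate is likely to be around 10 to 20 mM, so about ten times that activity would be needed to matter. Nutrient depletion and waste products should likewise be too slight to alter CHO growth or antibody output appreciably, and the lactate removed inside the beads is negligible.

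Escape would overturn that calculation, because kanamycin cannot restrain this resistant strain and free bacteria could overgrow the medium overnight. Containment rests on the alternating poly-L-lysine/alginate coats, whose pores are far smaller than a bacterium. Intact, well-rinsed beads are likely to hold for 20 hours. Any outgrowth large enough to change lactate should be evident as rods under the microscope or unusual acidification, and plating a little supernatant on kanamycin agar would confirm it.

Kanamycin itself also differs from the untouched condition, but 37.5 mg/L is below the roughly 100 mg/L routinely tolerated in mammalian culture and is unlikely to disturb metabolism within a day.

The supernatant lactate should therefore be essentially the same as in an untouched culture of the same age, about 68 hours, with any bead effect lying within ordinary flask and assay variation.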